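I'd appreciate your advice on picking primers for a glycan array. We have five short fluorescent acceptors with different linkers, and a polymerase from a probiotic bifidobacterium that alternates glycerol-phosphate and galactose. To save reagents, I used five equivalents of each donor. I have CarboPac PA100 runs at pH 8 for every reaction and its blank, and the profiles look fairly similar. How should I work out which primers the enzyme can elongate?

Please keep all five for now, because successful reactions could look just like your blanks. Adding galactose makes a short primer elute sooner, while adding glycerol-phosphate holds it back. The net shift can be tiny even after five or more repeats, and your limited donor supply favors products in that range. The most useful change is to read the reactions on a 25% polyacrylamide gel.

First, establish that the gel distinguishes each primer from its short products, as it may not resolve individual repeats. You can make standards with mutants that have only one competent transferase domain each. Use them alternately for single transfers, and filter away each enzyme before adding the next. Put the standards through your HPLC too, since the overlap has been described for only one polymer family, one column type and a couple of tags.

Next, repeat the reactions with 5 mM of each donor, 50–250 µM primer and 25–50 nM wild-type enzyme. More enzyme risks unprimed chains. Set the timing from a time course with a known good acceptor, which also serves as your positive control. Add controls lacking enzyme, lacking primer and containing just one donor.

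Then blend equal volumes of quenched reaction and 2 M sucrose. Load each beside its own unreacted primer, because the primers may migrate differently. Take a fluorescence image and follow with Alcian blue and silver. The stain is the tested method, but fluorescence should catch short chains that it misses. Call a primer elongated when you see a primer-dependent ladder or smear distinct from its unreacted and single-transfer bands.

Finally, use the column for unclear cases. Offering only the next required donor should move the peak earlier for galactose or later for glycerol-phosphate, which establishes a single transfer. Alternatively, leave the reaction overnight with a hundredfold excess of both donors and check for late-eluting polymer.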